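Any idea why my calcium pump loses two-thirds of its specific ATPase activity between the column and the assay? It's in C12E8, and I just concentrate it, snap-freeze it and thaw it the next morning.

My best bet is the concentration step. C12E8 micelles can concentrate along with the pump, and the excess strips lipids it needs. Freezing without cryoprotectant is the next suspect.

Assay the column fraction, the fresh concentrate and the thawed concentrate, plus some unconcentrated fraction frozen alongside. Remeasure protein after a hard spin, since aggregates lower apparent specific activity.

If concentrating does the damage, pool only the peak, concentrate less and use a 100 kDa cutoff, checking the flow-through. Cutoff alone doesn't predict detergent buildup, so spin plain column buffer in your device and measure the C12E8 retained. Add phosphatidylcholine before concentrating at about 0.25 mg per mg of C12E8, as adding it afterwards may not restore activity. If freezing is responsible, use 20% glycerol and small aliquots, thawed quickly. Either way, keep about 1 mM free calcium in storage, because the solubilized pump inactivates rapidly without it.

If losses persist, reconstitute straight off the column.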